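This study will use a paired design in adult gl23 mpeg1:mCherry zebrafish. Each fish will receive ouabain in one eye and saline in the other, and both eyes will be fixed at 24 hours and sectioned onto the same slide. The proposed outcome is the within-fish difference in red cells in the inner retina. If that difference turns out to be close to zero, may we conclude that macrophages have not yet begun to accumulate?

Only one eye of each pair will hold freshly destroyed tissue, and that is where this reporter can miss macrophage-like cells. It labels all L-plastin⁺ leukocytes in control retina, so the loss falls on one side of the subtraction and pairing cannot cancel it. The shortfall has been seen but not measured, and its cause is unknown. A difference near zero would therefore not exclude accumulation.

All sections will be stained for L-plastin (rabbit anti-zebrafish, 1:10,000 overnight) and with DAPI. Scorers will count inner retinal nuclei surrounded by L-plastin, irrespective of mCherry, in three or four non-adjacent sections per eye. The primary outcome will be the ouabain count minus the saline count, per 100 µm along the base of the outer nuclear layer, because thickness changes with injury. Density per 1000 µm² will also be given.

If L-plastin counts rise while red counts stay level, we will conclude that leukocytes have accumulated. We will describe them as macrophages only insofar as morphology or mfap4 supports it.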